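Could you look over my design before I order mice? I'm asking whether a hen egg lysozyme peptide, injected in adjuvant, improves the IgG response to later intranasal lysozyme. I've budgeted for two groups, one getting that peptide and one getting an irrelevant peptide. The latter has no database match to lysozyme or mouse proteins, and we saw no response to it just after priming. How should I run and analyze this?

Your most important change is to order mice for an adjuvant-only priming group. A peptide can pass both of your checks and still cut the eventual anti-protein titer to about a third, which would make ineffective priming look successful. The evidence is too narrow to say whether yours will, so test it directly.

Run the three groups together with identical lysozyme immunizations, adding a buffer group to see what the adjuvant does. For 80% power, allow roughly 16s²/d² mice each, where s is the standard deviation of log10 titers and d is the log difference you want to detect. Add extra for multiple comparisons.

Fit an ANOVA to the log titers and obtain Tukey intervals. Priming has helped only if the lysozyme peptide beats both the irrelevant peptide and adjuvant alone. If it sits level with adjuvant alone and the irrelevant group is lower, your control suppressed the response. Broad intervals settle nothing.

At the last bleed, retest for antibodies to the irrelevant peptide, since they can emerge late.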